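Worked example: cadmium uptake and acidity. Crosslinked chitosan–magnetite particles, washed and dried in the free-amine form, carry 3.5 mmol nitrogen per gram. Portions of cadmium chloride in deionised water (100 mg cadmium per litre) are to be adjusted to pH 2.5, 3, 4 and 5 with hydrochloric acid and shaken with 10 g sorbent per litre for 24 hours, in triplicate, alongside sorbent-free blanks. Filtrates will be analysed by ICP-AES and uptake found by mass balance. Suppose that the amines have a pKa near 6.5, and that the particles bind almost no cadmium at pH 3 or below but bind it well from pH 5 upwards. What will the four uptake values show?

Imagine your triplicates agree and your blanks retain all their cadmium, yet you wrongly conclude that the particles work in strong acid. What the blanks cannot show is the pH after the sorbent goes in, so it is worth comparing the acid with the base you are adding.

At 10 g per litre, you have about 35 mmol of amine per litre. Your unbuffered solutions at pH 2.5, 3, 4 and 5 contain only about 3.2, 1, 0.1 and 0.01 mmol of acid per litre. Even the most acidic can protonate only about 9% of the amines, which with a pKa of 6.5 implies a pH near 7.5. The others would go somewhat higher, moderated by cadmium binding and carbon dioxide. These estimates are rough, but even if only a third of the nitrogen were accessible, the most acidic flask would still approach pH 7. All four therefore end up in the range where binding is good.

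Cadmium is only 0.89 mmol per litre, so free amines remain in large excess. Some cadmium carbonate or hydroxide could also precipitate in the more alkaline flasks and count as uptake, unseen by the still-acidic blanks. That would complicate the mechanism, but the pH shift alone is enough to erase the expected trend.

You should see four high and similar uptake values, probably approaching the ceiling of 10 mg per gram, with the pH 2.5 sample perhaps slightly lower. You will not see the near-zero uptake that really applies at pH 2.5 and 3. To measure that dependence, pre-equilibrate the particles at each target pH and hold it there with acid during contact, allowing roughly 35 to 40 mmol per litre. Match the chloride across flasks, check the acidic filtrates for dissolved iron, and report uptake against measured final pH.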